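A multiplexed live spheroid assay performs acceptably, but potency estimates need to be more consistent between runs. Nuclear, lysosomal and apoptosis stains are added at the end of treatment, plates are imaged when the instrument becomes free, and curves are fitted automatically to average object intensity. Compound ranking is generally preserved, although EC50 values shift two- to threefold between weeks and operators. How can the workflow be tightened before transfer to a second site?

I would fix the interval between staining and imaging first, since it is the most obvious uncontrolled step. Dyes keep penetrating live spheroids, and apoptosis keeps progressing while plates wait.

1. Book the imager and stagger dosing and staining to match. Image vehicle, mid-dose and top-dose wells every 30 minutes until uptake levels off, which can take about eight hours for LysoTracker Deep Red. Choose a window where the EC50 is stable, and hold it within 15 minutes at 37°C and 5% CO2. If access is unpredictable, validate a fixed endpoint, bearing in mind that lysosomal dyes often survive fixation poorly.

2. Reconsider average object intensity, which changes as spheroids shrink or fragment. Compare it with apoptosis-positive fraction, integrated intensity and spheroid area, then lock one primary readout and its segmentation. If your lysosomal stain is Deep Red, its integrated intensity is a good candidate: it marks the living outer layers, so the total tends to fall with viable mass, while the average can hold steady or rise slightly during growth arrest. Check it against ATP in your model first.

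3. Standardize fitting. Use about ten threefold dilutions in triplicate, normalized to vehicle and maximum-effect controls on each plate. Flag missing plateaus and predefine how to handle high-dose signal loss, since both move the EC50. If arrest and killing give two separate steps, report an EC50 for each.

4. Control the starting material. Specify passage range, serum lot, seeding number and spheroid age, with diameter at dosing within about 10% of target.

5. Remove handling differences. Use single-use compound and dye aliquots, one dilution method, matched DMSO and buffer-filled edge wells. Lock exposure and z-range, avoiding saturation.

6. Run a reference curve on every plate. Reasonable starting criteria are Z′ of at least 0.4 to 0.5, vehicle CV below 15 to 20%, and reference EC50 within twofold of its historical geometric mean.

Before doing new experiments, plot existing log EC50 values against staining delay, using image timestamps, and reanalyze a few discordant runs. A trend with delay implicates timing, while convergence after reanalysis implicates the metric or fit. If neither appears, check spheroid size and compound stocks.

Then have two operators run three independent repeats, aiming for a minimum significant ratio below three. Send the second site the same cell bank, compounds and example images, so they can test analysis and bench work separately.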